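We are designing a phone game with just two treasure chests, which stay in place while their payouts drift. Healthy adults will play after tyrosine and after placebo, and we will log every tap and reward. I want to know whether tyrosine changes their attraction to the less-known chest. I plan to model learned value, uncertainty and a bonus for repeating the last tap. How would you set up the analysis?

A last-tap bonus is the standard choice, but it cannot represent repetition that reaches further back. In healthy adults choosing among four drifting options, it puts tyrosine's effect on directed exploration near zero, while a better-fitting decaying trace of choices gives a borderline decrease. Your two-chest game need not behave the same way, but if it shares that sensitivity, your conclusion would depend on the repetition term. Check for movement in either direction.

First, track each chest's expected payout μ with a Kalman filter, which updates both a running estimate and its uncertainty.

Second, choose an exploration bonus U, such as the filter's posterior standard deviation. Avoid counting the alternatives sampled since a chest was last opened. With two chests, that count merely identifies the previous choice.

Third, give each chest a trace H, reset to zero each session. After every tap, update both by H ← H + α(chosen − H), with chosen equal to 1 for the opened chest and 0 for the other.

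Fourth, set choice probabilities proportional to exp[β(μ + φU + ρH)], where β represents consistency, φ exploration and ρ repetition.

Fifth, run two hierarchical fits with tyrosine shifts on those parameters. One fixes α at 1, reproducing your plan. The other estimates α between 0 and 1, along with its shift. Keep everything else identical.

Sixth, compare leave-one-out predictive fit, α and the φ shift. A tie, with α near 1 under both treatments, lets you keep your simpler model. If the trace predicts better and the shift is unchanged, use the trace and say that the models agree.

Finally, if the shift changes, simulate your game with known shifts in φ, ρ and α, separately and together, and fit both models to those data. Take the trace estimate if that model tells the shifts apart and fits the real taps better. If it does not, present both estimates as a model-dependent result.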